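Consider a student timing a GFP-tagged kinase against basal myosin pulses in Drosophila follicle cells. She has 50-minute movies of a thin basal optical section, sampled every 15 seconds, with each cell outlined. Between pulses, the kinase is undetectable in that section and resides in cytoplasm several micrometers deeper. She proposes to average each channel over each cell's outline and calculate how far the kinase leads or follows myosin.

Her proposal is sound. Cell-wide averaging fails when a protein changes position within the imaged surface, as myosin phosphatase does when it collects at a basal myosin patch. Enrichment in one place then offsets depletion in another, and a small region on the patch is needed to expose the pulse. This kinase has no resting pool in the section to rearrange. It enters from deeper cytoplasm, so its arrival raises the mean over the outline.

She should therefore extract the two whole-cell traces, correct each for bleaching, and divide each by its time average. The first autocorrelation peak beyond zero lag gives the period. She then computes C(τ) = corr[myosin(t), kinase(t + τ)] and takes the position of its maximum as the delay. A negative value means that the kinase leads, and a positive value means that it follows. Multiplying the ratio of delay to period by 360° gives the phase.

The routine controls still apply. An inert fluorophore reveals intensity changes caused by contraction or focus, and antibody staining at different pulse stages tests whether the native kinase behaves like the tagged one.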